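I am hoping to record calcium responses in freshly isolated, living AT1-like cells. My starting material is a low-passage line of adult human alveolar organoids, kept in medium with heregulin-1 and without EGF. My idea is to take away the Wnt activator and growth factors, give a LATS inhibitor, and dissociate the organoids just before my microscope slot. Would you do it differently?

I would add the inhibitor to your complete expansion medium. AGER comes on without withdrawal, and the organoids keep growing. Taking the factors away limits growth and probably accounts for the vacuolated, unhealthy organoids your recipe produces. You will get a mixed culture, and the isolated cells will largely be intermediates between type 2 and type 1. Either medium can mean a half-hour digestion, so follow it under the microscope. Do a practice harvest with the factors retained, and count live AGER-positive cells before reserving your slot.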